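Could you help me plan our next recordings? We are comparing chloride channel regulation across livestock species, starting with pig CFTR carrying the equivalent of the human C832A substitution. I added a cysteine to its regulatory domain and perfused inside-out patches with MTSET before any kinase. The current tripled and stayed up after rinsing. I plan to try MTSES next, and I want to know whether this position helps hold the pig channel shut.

Calling this a hit could credit your cysteine with the parent's behavior. Human C832A itself gains two- to threefold with MTSET, phosphorylated or not, and the gain can outlast rinsing. Responsive sites gain roughly ten- to twentyfold before PKA.

Labs disagree, and pig channels may differ, so record your parent identically. Divide leak-subtracted current after MTSET by current in ATP alone, and accept the site only if its ratio significantly exceeds the parent's. Hold off on MTSES, because just 50 µM strongly and permanently suppresses the human background.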